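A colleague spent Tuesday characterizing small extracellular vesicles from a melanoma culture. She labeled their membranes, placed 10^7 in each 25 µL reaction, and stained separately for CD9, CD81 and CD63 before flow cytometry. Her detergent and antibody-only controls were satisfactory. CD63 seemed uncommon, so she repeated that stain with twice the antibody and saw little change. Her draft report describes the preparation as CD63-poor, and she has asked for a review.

These percentages arise from counting vesicles labeled brightly enough to cross a gate, so incomplete staining looks like absence. Her repeat does not exclude it. CD63 can read about four times too low in so small a reaction, relative to 100 µL, despite extra antibody and unaffected CD9 and CD81. She should repeat each marker at both volumes, with 10^7 and 2.5 × 10^6 vesicles, using isotypes at each antibody dose. Her conclusion should wait until neither volume, input nor dose improves the percentage. Even 100 µL is not proven to give complete labeling.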